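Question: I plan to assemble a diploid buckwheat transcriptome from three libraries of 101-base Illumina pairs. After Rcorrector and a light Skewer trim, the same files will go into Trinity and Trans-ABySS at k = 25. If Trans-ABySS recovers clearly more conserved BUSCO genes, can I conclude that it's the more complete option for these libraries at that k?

Best answer: One preparation feeding two competitors can skew a ranking, provided that it suits one and hampers the other. Desalting yeast extract does this, reversing which of two fuels supports more protein synthesis.

The equivalent in assembly involves SOAPdenovo-Trans at k = 25, whose BUSCO recovery can roughly halve on lightly trimmed input. It needs corrected reads and a Q15 sliding window before being judged.

Your candidates, however, are Trinity and Trans-ABySS. Both are fairly insensitive to trimming, and both are usually slightly more complete when it is light, so the conflict of preferences is missing. Use the shared files as planned, and take a clear lead at face value for these libraries.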